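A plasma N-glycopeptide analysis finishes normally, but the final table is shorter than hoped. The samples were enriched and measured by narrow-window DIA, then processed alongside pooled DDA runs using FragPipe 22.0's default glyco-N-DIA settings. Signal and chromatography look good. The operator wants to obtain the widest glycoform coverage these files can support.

**Likely cause.** Library export omits glycans without UniMod identifiers, potentially approaching half of all identifications. Additional runs and larger glycan lists face the same restriction.

**Check.** Divide the library's unique peptide-glycan pairs by those accepted in the DDA search, and look up vanished compositions in the builder's UniMod table.

**Action.** Run Byonic directly on the DIA spectra with precursors determined from MS1. DIA-Umpire recovers roughly fourfold less, while relabelling DIA as DDA for MSFragger barely works. These proportions are provisional, so compare routes on one file and inspect key glycan assignments.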